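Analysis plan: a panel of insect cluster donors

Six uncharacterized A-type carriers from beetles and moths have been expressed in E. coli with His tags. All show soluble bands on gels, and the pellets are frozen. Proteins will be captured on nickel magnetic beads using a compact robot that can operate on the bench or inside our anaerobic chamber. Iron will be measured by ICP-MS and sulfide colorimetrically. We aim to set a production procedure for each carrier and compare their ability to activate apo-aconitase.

Rationale. Running the entire panel in the chamber could eliminate useful donors. His-tagged mouse ISCA1 can precipitate anaerobically but retain a transferable cluster in air, whereas the related ISCA2 purifies well without oxygen. Evidence for that precipitation is qualitative, and results across laboratories are inconsistent. We will therefore determine the atmosphere for each carrier experimentally.

1. Pair the samples. Each pellet will be split before lysis for cold aerobic and anaerobic processing, with identical buffers, beads and timing. Eluates will be centrifuged before soluble protein is measured.

2. Compare spectra before yields. UV-visible spectra will be compared for band position and shape, with anaerobic samples sealed. Unclear pairs will go to resonance Raman or Mössbauer spectroscopy. This step takes priority because elemental totals can look satisfactory after oxygen has changed a cluster's type or ligands.

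3. Assign pairs that differ. We will suspect oxygen alteration and default to anaerobic production, even where air recovers more protein. Carriers recovered only in the chamber will also be produced there.

4. Assign pairs that match. For one [2Fe–2S] per dimer, occupancy will be the lesser of iron per monomer and sulfide per monomer. Cluster yield will be moles of soluble monomer × occupancy / 2. The higher yield will determine the atmosphere.

5. Verify carriers recovered only in air. Whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures will show which cluster was present before lysis, for comparison with the purified protein. This will not establish the native form in the insect.

6. Check stability. A portion of each preparation must retain its cluster through gel filtration and a freeze–thaw before the batch is committed.

7. Measure transfer. All reactions will be anaerobic, whatever the production route. They will contain at least four donor irons per apo-aconitase, plus DTT to provide electrons for forming [4Fe–4S]. Activity at 30 minutes will be expressed relative to chemically reconstituted aconitase.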